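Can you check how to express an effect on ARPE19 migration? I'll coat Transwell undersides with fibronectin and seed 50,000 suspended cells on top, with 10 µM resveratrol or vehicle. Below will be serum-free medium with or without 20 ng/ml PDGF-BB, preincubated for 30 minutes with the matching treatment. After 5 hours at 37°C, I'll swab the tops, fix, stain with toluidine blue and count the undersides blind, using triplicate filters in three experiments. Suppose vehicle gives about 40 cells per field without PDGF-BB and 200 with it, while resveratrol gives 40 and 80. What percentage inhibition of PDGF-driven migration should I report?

Let's first separate the movement that PDGF-BB adds from the movement that happens anyway. With vehicle, it adds 200 minus 40, or 160 cells per field. With resveratrol, it adds 80 minus 40, or 40. Before we take that ratio, we need the counts to track migration.

Could resveratrol simply stop cells sticking to fibronectin? To turn 200 into 80, it would have to remove 60% of the cells, and a general adhesion defect of that size should also turn the baseline of 40 into about 16. Our baseline stays at 40, which argues against both poor attachment and general toxicity. A defect confined to stimulated cells is possible, but would itself be interference with the PDGF response. Division contributes little, since five hours is short beside a doubling time of roughly a day or more.

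Could we run out of cells? Assuming a 6.5 mm insert, we seed about 1,500 cells per square millimetre, or roughly 300 to 1,200 over a typical 40× to 20× field. Our 200 is then between a sixth and two thirds of the supply. At the upper end, depletion could flatten the vehicle response, making the inhibition somewhat conservative as a measure of rate, but the five-hour endpoint remains valid.

Could the gradient disappear? With a diffusion coefficient of roughly 10⁻⁶ cm² per second, PDGF-BB spreads about 2 mm in five hours, against several millimetres of liquid. The gradient should weaken without vanishing, and do so equally in both arms.

So we report 75% inhibition of PDGF-driven migration, from 100 × (1 − 40/160). We calculate it within each experiment, using each treatment's own baseline, and give the mean and spread of the three values alongside the four raw counts. The 60% figure describes the fall in total migration with PDGF-BB present, which includes the unaffected basal component.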